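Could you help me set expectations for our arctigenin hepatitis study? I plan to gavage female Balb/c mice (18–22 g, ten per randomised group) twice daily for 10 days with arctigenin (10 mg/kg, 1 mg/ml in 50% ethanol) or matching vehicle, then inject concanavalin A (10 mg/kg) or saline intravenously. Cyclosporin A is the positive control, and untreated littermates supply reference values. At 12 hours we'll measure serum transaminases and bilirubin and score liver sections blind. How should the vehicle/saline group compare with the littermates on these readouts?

The comparison depends on how much ethanol the vehicle delivers. Giving 10 mg/kg from a 1 mg/ml solution takes 10 ml/kg, or 0.2 ml for a 20 g mouse. At 50% by volume, that is about 3.9 g/kg of ethanol per gavage and nearly 8 g/kg daily. Each dose approaches those used deliberately to model binge drinking, and you would give twenty of them.

Expect unsteadiness or sedation after dosing, gastric irritation from such concentrated ethanol, reduced feeding and weight loss, with some deaths possible. In the liver, ethanol metabolism promotes fat accumulation and oxidative stress. The injury should be much milder than concanavalin A hepatitis, and its size will depend partly on the interval between the last gavage and sampling.

Matching the vehicle keeps the arctigenin comparison balanced, but repeated ethanol also alters Kupffer cell and T cell responses, which drive concanavalin A injury. Any protection would therefore be measured in a combined alcohol and immune injury, and could reflect an action against either. Cyclosporin A would not be a comparable control unless those mice also received the ethanol.

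I would reformulate before starting, for example as a uniform suspension in 0.5% carboxymethylcellulose at the same dose and volume. With that vehicle, the saline group should be close to the littermates.

As currently planned, the vehicle/saline mice are unlikely to be a healthy baseline. Relative to the untreated littermates, expect mildly to moderately raised ALT and AST, and sections showing fatty change, perhaps with scattered inflammatory foci but little confluent necrosis. Bilirubin will probably be normal or only slightly higher.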